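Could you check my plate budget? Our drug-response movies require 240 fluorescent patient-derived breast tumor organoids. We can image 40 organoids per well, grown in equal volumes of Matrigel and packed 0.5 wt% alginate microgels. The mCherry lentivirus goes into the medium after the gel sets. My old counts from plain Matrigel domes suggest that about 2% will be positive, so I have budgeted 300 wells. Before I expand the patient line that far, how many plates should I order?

A positive count reflects both whether vector reaches an organoid and whether its cells can be transduced. Your old counts came from set Matrigel, which almost completely prevents access. Your present mixture largely lifts that restriction, even though Matrigel fills the spaces between the microgels. Carrying over 2%, or reasoning from published alginate pore sizes, would inflate your budget more than tenfold.

Divide the labeled organoids needed by the product of imageable organoids per well and positive fraction. With a provisional fraction of 0.8, that gives 240 / (40 × 0.8) = 7.5, so plan on eight wells and a few spares.

That starting fraction rests on one organoid type and one reporter. Before ordering, try a few doses and exposure times alongside plain Matrigel, suspension-transduced and vector-free controls. Keep the organoids near the surface, score them after a few days, and put your own fraction into the formula.

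Also count red cells within each organoid. If your drug readout requires uniform fluorescence, transduce in suspension and select before embedding.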